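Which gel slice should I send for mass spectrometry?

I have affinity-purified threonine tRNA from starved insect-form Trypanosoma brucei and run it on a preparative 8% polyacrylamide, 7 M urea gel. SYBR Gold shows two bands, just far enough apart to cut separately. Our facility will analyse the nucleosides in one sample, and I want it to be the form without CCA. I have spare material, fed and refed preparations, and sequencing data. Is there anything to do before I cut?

**Best answer**

Normally you would cut the lower band to get the shorter RNA, but here you would probably be submitting intact tRNA. Tailless tRNA-Thr from starved T. brucei migrates above the mature form on that gel. Nobody has established why, though incomplete unfolding is plausible. Digestion to nucleosides destroys the end information, so the facility is unlikely to catch the mistake.

Cut and elute both bands, then test a little of each:

1. Deacylate with mild alkali and rerun. If the mobility difference vanishes, it came from charging.
2. Add CCA-adding enzyme with CTP and ATP, keeping an untreated portion. Trimmed RNA should drop to the position of fed-cell tRNA as it gains three nucleotides. Intact RNA should stay put.
3. Blot with leader and trailer probes to rule out unprocessed tRNA.

Also check that the suspect band is lost after refeeding and that your starved library is enriched for missing tails. When those observations agree with the repair test, submit the untreated remainder of the slice that the enzyme moved.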